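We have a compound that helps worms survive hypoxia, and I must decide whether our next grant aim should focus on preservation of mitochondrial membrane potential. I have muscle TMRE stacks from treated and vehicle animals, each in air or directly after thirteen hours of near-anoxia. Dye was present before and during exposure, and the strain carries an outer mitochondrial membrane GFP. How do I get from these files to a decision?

Base the decision on fluorescence outside the bright puncta. Severe hypoxia generates TMRE-stained protein aggregates in mitochondria, in ordinary wild-type worms too. These can prop up the vehicle group's average and disguise its depolarization. If your compound reduces aggregation, real protection could then look like no effect.

Build the mask from GFP so that weakly stained mitochondria count, and subtract the background of matched unstained worms. Calibrate a spot detector against blinded manual marks, then freeze it for all four groups. In each focused slice, widen the detections by about one optical resolution width and drop those pixels. Express each worm's remaining median relative to its same-day air control. Tabulate puncta per field and excluded area separately.

Because the size of the distortion is unknown, repeat the comparison without exclusion and at neighboring settings. Verify the detections with an aggregate reporter and the retained signal with FCCP.

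Pursue the aim if that signal falls with vehicle and holds up with compound. If only the counts change, aggregation is the better lead.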